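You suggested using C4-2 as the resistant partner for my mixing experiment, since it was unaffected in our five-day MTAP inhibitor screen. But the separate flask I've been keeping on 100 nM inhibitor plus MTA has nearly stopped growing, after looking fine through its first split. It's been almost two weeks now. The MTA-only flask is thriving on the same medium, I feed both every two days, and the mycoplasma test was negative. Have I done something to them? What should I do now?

It's unlikely you've done anything wrong. This looks like a delayed response to the inhibitor, and I was wrong to call C4-2 resistant from a five-day screen. Prostate lines can look unaffected for the first week, yet respond to nanomolar doses by about day 12, possibly because they initially compensate by making more MTAP. Your thriving MTA-only flask argues against the medium or MTA alone.

Hold off on using C4-2 as the resistant partner, but keep both flasks. Here is what I'd do next:

- Count them, check viability and save pellets now, so you can distinguish arrest from death.
- Reseed some treated cells at equal density with and without inhibitor, keeping MTA in both. Recovery supports a reversible drug effect, though it may be slow because these inhibitors can bind very tightly.
- Repeat from fresh cells in triplicate for three weeks, with vehicle, MTA, inhibitor and the combination. Use a fresh drug aliquot, count and reseed equal numbers every four days, and plot cumulative doublings. The same late slowdown would rule out a bad split or dosing error in this one flask.

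For the mixing experiment, choose a partner that keeps pace with its MTA-only control for at least 12 days, or the full experimental duration if longer, and include each line alone as a control. Test candidates with 20 µM MTA, since too little can also make a sensitive line look resistant. Retest the other apparently resistant lines from the screen alongside C4-2, since they could be slow responders too. If none holds up, try selecting a resistant subline, allowing a few months.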